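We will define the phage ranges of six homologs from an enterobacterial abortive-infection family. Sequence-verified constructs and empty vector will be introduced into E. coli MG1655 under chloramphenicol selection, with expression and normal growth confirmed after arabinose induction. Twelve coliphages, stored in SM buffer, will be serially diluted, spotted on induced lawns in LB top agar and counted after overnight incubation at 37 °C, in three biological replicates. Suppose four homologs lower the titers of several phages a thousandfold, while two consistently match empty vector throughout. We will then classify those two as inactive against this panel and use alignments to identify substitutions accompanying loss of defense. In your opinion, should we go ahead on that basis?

Counting plaques tells me what fraction of phage particles can start a visible spreading infection. A thousandfold drop is persuasive evidence of defense, particularly as normal growth after induction argues against a sick lawn. Sequence verification and confirmed expression remove the simplest explanations for the two negatives. MG1655 does consume arabinose, but strong protection by four homologs under the same conditions makes a general induction failure unlikely.

Could a working system still match the empty-vector count? Abortive infection acts after the phage has entered, and it need not eliminate all progeny. As a rough illustration, cutting a burst from a hundred particles to ten could still let nearly every initial infection form a plaque overnight. The plaques would probably be smaller, but the titer could be unchanged, and size is difficult to judge in crowded spots. Substantial partial defense and no defense could therefore receive the same score.

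The alignment step adds a separate difficulty. Calling a homolog inactive against this panel is suitably limited, but treating its substitutions as accompanying loss of defense assumes something was lost. A fully functional homolog that senses a phage absent from these twelve, or needs a partner from its native host, would give the same plates. With only four positives and two negatives, many residues could also separate the groups through ancestry alone.

I would run the screen with two precautions. Before classifying the two negatives, I would challenge them in liquid culture at low multiplicity and measure progeny yield against empty vector and an active homolog. If they remain negative, I would treat the alignment differences as candidates for altered specificity or host compatibility as much as for lost function. I am confident the screen can identify strong defense, but see a real risk that counts alone would make working homologs look broken.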